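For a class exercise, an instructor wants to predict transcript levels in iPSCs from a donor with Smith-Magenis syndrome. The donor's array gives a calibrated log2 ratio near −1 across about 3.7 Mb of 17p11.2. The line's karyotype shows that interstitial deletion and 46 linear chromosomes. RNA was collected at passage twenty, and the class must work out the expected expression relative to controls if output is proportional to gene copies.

An array reports L = log2(C/2), so the donor's copy number is C = 2 × 2^(−1) = 1. Carrying that value forward requires faithful inheritance through mitosis. Ring chromosomes can violate this condition by breaking and rearranging, which makes DNA from the RNA harvest necessary. Every chromosome here is linear, so the donor value carries forward as usual.

Each cell therefore contributes one copy against two in controls. The predicted expression ratio is C/2 = 0.5 within the donor's breakpoints and 1 on either side.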